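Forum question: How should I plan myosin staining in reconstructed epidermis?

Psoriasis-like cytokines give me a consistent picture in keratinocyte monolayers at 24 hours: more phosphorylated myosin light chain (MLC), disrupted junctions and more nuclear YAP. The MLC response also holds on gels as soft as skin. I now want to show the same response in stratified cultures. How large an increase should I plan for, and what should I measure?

Best answer: Plan for a decrease. These cytokines can lower phospho-MLC in stratified epidermis while raising it in monolayers, even soft ones. Monolayer cells pull on matrix adhesions, which inflammation enlarges, whereas suprabasal cells rely on cell-cell junctions, which it weakens. That explanation is plausible but unproven.

First map untreated tissue. Phospho-Ser19 MLC is usually cytoplasmic and strongest basally, while phospho-Thr18/Ser19 MLC outlines spinous and granular cells. After 24 hours of treatment, expect both to dim and the outlines to break up.

Measure background-subtracted mean intensity across the epidermis, then inspect individual layers and border continuity. Divide treated by control separately for each model. No general fold change is established, so size the experiment from independent pilot cultures.

Score junctions and the nuclear/cytoplasmic YAP ratio as separate outcomes. Both changes should carry over, but neither implies more myosin phosphorylation.

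If the tissue dims, confirm stimulation through IL-8 or CCL20 induction and a phospho-MLC rise in parallel monolayers. Evidence for the reversal is narrow and rests on staining, which does not measure force.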